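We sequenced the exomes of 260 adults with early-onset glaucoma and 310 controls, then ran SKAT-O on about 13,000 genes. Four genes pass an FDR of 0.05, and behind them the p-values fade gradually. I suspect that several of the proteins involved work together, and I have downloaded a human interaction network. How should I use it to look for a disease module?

The usual approach is to give HotNet2 only the significant genes, but four is too few. It picks connected genes from your list and cannot rescue those left out, so you would gain little over SKAT-O. It may even refuse to run.

Build a longer shortlist. Sort all m p-values in ascending order and calculate q(i), the minimum of m × p(j)/j over j ≥ i. Keep the network genes with q < 0.5. If fewer than 20 qualify, as is likely, take the 20 network genes with the smallest p-values, significant or not. Assign them heat −log p and everything else zero.

Resist padding to 50 or 100, which can leave most reported genes false. Cutting at a bend in the local FDR curve is also unreliable.

Report the modules at all four edge thresholds (δ), mark the genes that persist, and examine each member's variants. List strong unconnected hits separately. The floor of 20 rests on limited simulations, so check your modules by shuffling case labels and repeating everything, including selection.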